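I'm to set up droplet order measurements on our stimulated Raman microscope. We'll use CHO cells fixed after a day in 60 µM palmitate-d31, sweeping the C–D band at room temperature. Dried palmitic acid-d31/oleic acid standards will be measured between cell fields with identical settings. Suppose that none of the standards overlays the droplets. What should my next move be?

The usual suspect would be a wavenumber offset, but interleaved standards and cells would share it. That leaves my reliance on a bench mixture to recreate how chains sit inside a cell. Having a molecule in common doesn't give two materials the same organization, and if the organization is missing from a series, interpolation won't supply it.

With spontaneous Raman in fixed HeLa cells, these acid mixtures miss the ordered band of palmitate-loaded droplets, probably because they don't fully intermix. My cells and instrument differ, so I can only suspect the same problem. A droplet band narrower and lower in wavenumber than fluid lipid would point that way, and forcing it onto liquid standards would understate its order.

I'd try DPPC-d62 with DOPC next. That pair reaches across nearly the whole HeLa range, with loaded droplets close to DPPC-d62 alone. I'll make DOPC/DPPC-d62 ratios of 0–8 in 0.5 steps in chloroform, dry them on calcium fluoride, and sweep about ten positions each on our own instrument. If the approach transfers, positions should agree, and the series should reproduce CHO droplets from palmitate both with and without arachidonate. I'll set tolerances from replicates and flag anything peaking below pure DPPC-d62 as beyond the scale.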